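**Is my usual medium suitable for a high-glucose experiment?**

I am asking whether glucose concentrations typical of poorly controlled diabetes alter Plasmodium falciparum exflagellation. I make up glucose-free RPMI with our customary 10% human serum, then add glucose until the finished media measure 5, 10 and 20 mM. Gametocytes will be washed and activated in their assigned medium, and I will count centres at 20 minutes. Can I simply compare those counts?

Keep 10% serum in all three arms, and compare each count with the same culture's 5 mM count across independent cultures.

Serum becomes a problem when you need glucose near zero. At 10% it supplies roughly 0.5 mM, enough for full exflagellation, while removing it altogether makes the response inconsistent. That is when you would use about 0.1%.

Your lowest condition is 5 mM, measured in the finished medium, so the serum's contribution is already included. You have no deprivation arm for it to spoil. Go ahead as planned.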